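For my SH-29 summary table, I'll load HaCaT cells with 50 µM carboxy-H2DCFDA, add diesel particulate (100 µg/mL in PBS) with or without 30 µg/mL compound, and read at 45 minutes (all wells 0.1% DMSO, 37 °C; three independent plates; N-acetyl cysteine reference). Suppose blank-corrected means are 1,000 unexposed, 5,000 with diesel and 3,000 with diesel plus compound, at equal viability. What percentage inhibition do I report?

Let's start with what diesel adds. We go from 1,000 to 5,000, so the induced signal is 4,000. With compound, we are 2,000 above baseline, so half of that increase has gone. Dividing by the whole 5,000 would give 40%, but that counts basal fluorescence as part of the diesel response.

Could we be crediting the compound with something DMSO does? It can scavenge hydroxyl radicals, but every well contains the same 0.1%, so its effect is already in our comparison. That concentration is mild over 45 minutes, and equal viability argues against cell loss.

We might also wonder about the dark particles absorbing light. Both diesel conditions have the same load, so this mainly affects which baseline we subtract. Even if we suppose the particles dim that baseline by 30%, we get 2,000 divided by 4,300, or about 47%, which barely changes the answer.

So we report 100 × (5,000 − 3,000)/(5,000 − 1,000), which is 50% inhibition of the diesel-induced ROS signal, measured as carboxy-DCF fluorescence, at 30 µg/mL and 45 minutes. We calculate it for each plate, give the mean and standard deviation, and list N-acetyl cysteine calculated the same way.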